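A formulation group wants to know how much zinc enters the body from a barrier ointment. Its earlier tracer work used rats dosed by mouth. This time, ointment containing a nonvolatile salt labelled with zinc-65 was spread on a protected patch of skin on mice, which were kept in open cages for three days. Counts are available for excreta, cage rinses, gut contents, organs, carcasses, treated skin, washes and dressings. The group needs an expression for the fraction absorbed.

Absorbed tracer must either remain in the body or have left it, so absorbed = retained + excreted + exhaled.

With carbon-14, the last term needs measuring after a change of species or route, because mice can convert label to CO₂ even when rats hardly do. Here the tracer is zinc, which metabolism does not turn into a gas. The exhaled term is zero, and air traps would add nothing.

The usual expression follows: fraction absorbed = (excreta + cage rinse + gut contents + organs + carcass) / applied activity, using decay-corrected counts. Report washed treated skin separately.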